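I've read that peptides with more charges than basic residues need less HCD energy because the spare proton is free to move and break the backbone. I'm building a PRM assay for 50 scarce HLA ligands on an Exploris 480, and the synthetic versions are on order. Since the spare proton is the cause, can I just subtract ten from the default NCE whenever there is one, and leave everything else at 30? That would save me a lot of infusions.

An energy curve comes from isolating one charge state of one peptide and recording its fragments at successive settings. Too little energy leaves the precursor intact, while too much breaks useful fragments into smaller pieces. On your instrument, the peak lies lower as a group for precursors whose charge exceeds their count of Arg, Lys and His.

Your spare proton is one possible explanation. Those precursors can also differ in absolute charge, m/z, length and sequence, so higher charge itself may contribute. Either way, the count gives you the usual direction of the shift and does not give its size. An optimum can lie in the mid-teens, below your proposed 20, while another may be well above 20. Your rule also neglects the remaining precursors, about a third of which gain clearly from tuning.

Use the count to order the work, and then measure:

1. Put precursors with more charges than basic residues first. They are often a peptide's strongest form in LC-MS.
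2. Infuse each synthetic peptide and isolate each observable charge state from 1+ to 4+.
3. Sweep NCE from 4 to 42 in steps of 2, taking five scans per setting in random order. Starting at 20 can miss the peak.
4. Rank the fragments that are at least three residues long, and find the energy with the highest mean intensity for the fifth-ranked one. Several specific fragments can already be well formed in the mid-teens, so don't discard a low answer.
5. Divide that intensity by the corresponding value at 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, marks a clear gain. Expect one on infusion for roughly three quarters of your priority group.

Tuning each peptide also improves detection in targeted LC-MS. Sweep all 50 and enter the measured optimum for each precursor.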